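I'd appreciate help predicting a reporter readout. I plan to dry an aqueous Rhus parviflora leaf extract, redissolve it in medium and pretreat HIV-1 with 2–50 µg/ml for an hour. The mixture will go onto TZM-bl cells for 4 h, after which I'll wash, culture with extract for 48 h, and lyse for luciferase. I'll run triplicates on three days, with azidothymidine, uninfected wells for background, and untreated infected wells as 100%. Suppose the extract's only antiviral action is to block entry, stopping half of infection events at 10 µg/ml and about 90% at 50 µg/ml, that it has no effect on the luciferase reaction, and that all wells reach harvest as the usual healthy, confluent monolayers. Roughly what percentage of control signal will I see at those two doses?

Your signal begins with a virion entering a cell, then passes through reverse transcription, integration, Tat production and luciferase expression. At the entry step, your stated effect leaves 50% or 10% of infection events. Washing removes unbound virus, and restoring the extract keeps the block in place for any particles still attached. Since entry is the only antiviral action, those that get through should proceed normally.

The next place to lose signal is the cell itself. A leaf extract could kill or damage cells and so mimic inhibition. To turn 50% into 35%, though, it would have to remove about 30% of the remaining reporter output. Your wells all finish as healthy, confluent monolayers, so toxicity on that scale is unlikely. Confluence can hide subtle metabolic changes, but nothing here suggests a large one. At lysis, you have also excluded interference with the luciferase reaction.

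The other question is whether light stays proportional to infection events. A very heavy inoculum could saturate the cells and understate inhibition. Conversely, with replication-competent virus, a second round could boost the untreated wells while being blocked again in treated wells, overstating it. At an ordinary inoculum within the linear range, a 48 h TZM-bl readout is dominated by the first round, so either effect should be small. Finally, basal reporter activity adds light unrelated to infection, which your uninfected wells let you subtract.

You should see roughly 50% of control signal at 10 µg/ml and roughly 10% at 50 µg/ml, after subtracting background from both treated and untreated infected wells. That corresponds to an IC50 near 10 µg/ml, with azidothymidine near background at a fully inhibitory dose.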